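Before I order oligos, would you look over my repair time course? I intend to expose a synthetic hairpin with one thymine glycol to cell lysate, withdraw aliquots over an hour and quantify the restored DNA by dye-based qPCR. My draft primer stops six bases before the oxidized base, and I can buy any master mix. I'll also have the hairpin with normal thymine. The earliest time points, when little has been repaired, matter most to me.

A quick reading of that assay would overstate early repair, because the polymerase copies through some unrepaired molecules. Subtracting a large background would leave your smallest values noisy, so reduce it first.

1. Move the primer so that it covers the lesion with an A and ends one nucleotide beyond, at +1. On a thymine glycol hairpin, this holds amplification as much as 50-fold or so below undamaged DNA. Stopping short of the lesion or opposite it gives less separation.
2. Buy a non-proofreading mix such as Power SYBR. Proofreading reduces that separation to about twofold.
3. Use each primer at 200 nM, with roughly 1 attomole to 1 femtomole of hairpin.
4. Program 10 touchdown cycles, beginning at 64 °C and losing 0.4 °C per cycle, then 30 at 60 °C. Background falls to around 1%.
5. Amplify a lesion-free region of the same molecule as a reference. Calculate test minus reference threshold cycle, then subtract the normal hairpin's difference to get ΔΔCt.
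6. Assuming doubling, convert with f = 2^(−ΔΔCt). Report (f − b)/(1 − b), taking b from the f of damaged hairpin that never meets lysate.

*"How much can I count on that primer, and what if my controls still come up together?"*

Its advantage is real in the hairpin system, but whether it holds for every sequence and Taq mix, or beats longer overlaps, is unsettled. Order ends at −1, 0 and +2 as well. Run them beside +1 and your draft primer on one plate, using equal damaged and normal inputs normalized to the reference.

If none separates the controls well, verify the lesion's purity, rule out proofreading activity and make sure the undamaged complementary strand cannot amplify. After that, try cutting at the lesion enzymatically before PCR. Otherwise, start the time course with the primer that separates them most while amplifying normal hairpin well.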